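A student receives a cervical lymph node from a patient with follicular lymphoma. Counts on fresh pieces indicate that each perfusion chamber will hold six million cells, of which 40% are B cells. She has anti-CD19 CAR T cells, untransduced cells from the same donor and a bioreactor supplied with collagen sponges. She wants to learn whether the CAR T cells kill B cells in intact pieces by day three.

**How should she mount the pieces?** She should embed them in 0.5% agarose and perfuse without sponges, which allow lymphocytes to wash away and give poorer viability.

**Will that block the treatment?** No. Pore size predicts exclusion, yet circulating CAR T cells arrive sparsely and cause measurable B cell loss in roughly two days.

**How does she test this?** At 24 hours, she adds 6 million × 0.40 = 2.4 million labeled T cells for a 1:1 ratio. Two days later, she compares live B cells between CAR and untransduced chambers and checks sections for entry.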